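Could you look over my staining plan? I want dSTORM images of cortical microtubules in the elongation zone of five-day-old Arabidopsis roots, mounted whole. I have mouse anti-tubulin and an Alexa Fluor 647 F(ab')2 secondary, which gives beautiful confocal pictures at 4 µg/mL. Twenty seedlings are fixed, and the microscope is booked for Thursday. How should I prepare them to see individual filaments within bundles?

Cut your secondary about a hundredfold. Cell walls restrict TIRF, so at 4 µg/mL, out-of-focus dye and overlapping blinks can prevent reconstruction, however good the confocal pictures look.

Keep the primary near 1 µg/mL and divide your seedlings among 0.02, 0.04, 0.1 and 0.4 µg/mL secondary. Incubate for three hours at 37°C, wash and postfix. Use whichever gives the best localization precision with unbroken filaments, probably 0.04-0.1 µg/mL. Experience differs between labs, so image the whole series on Thursday before settling on a dose.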